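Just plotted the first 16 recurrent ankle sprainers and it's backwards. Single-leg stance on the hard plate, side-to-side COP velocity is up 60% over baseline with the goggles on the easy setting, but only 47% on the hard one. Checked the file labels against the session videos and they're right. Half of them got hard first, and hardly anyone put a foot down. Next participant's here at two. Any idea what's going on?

It may well be real, because strobe settings aren't an ordered dose. On most goggles, hard lengthens the dark gap, blocking more vision but also slowing the flicker, and people with unstable ankles may sway as much or more on the faster, easy setting. Your counterbalancing and few touchdowns argue against practice or failed trials explaining it.

The reversal isn't firmly established, nor is its cause. Rapid flicker may itself be destabilizing. Or with long dark gaps they may give up on vision and rely on proprioception, whereas frequent glimpses keep them using a disruptive signal.

A 13-point gap in 16 people could still be chance. Before two, plot each person's hard minus easy difference in raw velocity and get the paired confidence interval. If it comfortably spans zero, or one or two people drive it, you have no clear reversal.

They might also brace and crouch on hard. Look for more knee bend in your videos, and check sway area and front-to-back velocity. If those are worse on hard, they are balancing differently rather than better. Also film the lenses in slow motion to confirm the timings.

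Run the two o'clock participant as planned, without swapping settings. If your approval allows, add three eyes-closed trials at the end. Similar sway on hard and eyes closed would fit with abandoning vision. Either way, both settings clearly challenge balance, so report each against baseline, labeled by flicker frequency and percent occlusion. If you have controls, test the group-by-setting interaction two-sided before pooling, since the faster setting may separate the groups better.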